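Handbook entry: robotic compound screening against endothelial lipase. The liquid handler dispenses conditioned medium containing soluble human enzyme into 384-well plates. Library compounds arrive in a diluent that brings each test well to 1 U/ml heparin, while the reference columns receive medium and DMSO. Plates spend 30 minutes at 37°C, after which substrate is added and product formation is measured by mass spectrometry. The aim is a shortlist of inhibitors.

1. Give reference wells the same heparin diluent and DMSO. At this dose and temperature, heparin can shorten the enzyme's half-life enough to make inert compounds appear about 40% inhibitory.
2. Warm references and tests equally long. The gap develops during incubation, so normalizing to starting activity cannot remove it.
3. Score inhibition as 1 − (test rate / matched reference rate), using blank-subtracted rates, so that shared decay cancels.
4. Before screening, follow enzyme with and without heparin for an hour. Evidence for the effect is limited, and your preparation may differ.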